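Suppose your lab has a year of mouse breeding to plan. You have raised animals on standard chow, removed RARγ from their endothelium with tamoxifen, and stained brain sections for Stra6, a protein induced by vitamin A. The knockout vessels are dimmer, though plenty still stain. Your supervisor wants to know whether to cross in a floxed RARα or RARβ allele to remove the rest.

Hold off on both crosses. Chow induced Stra6 before you removed the receptor, and that expression can linger for weeks, imitating a backup receptor. Change the order. Feed a vitamin A-free diet from embryonic day 14, give knockouts and Cre-negative littermates tamoxifen at four weeks, restore vitamin A at five, and stain at six. Controls regain their signal, while knockouts must switch Stra6 on without RARγ. This tests induction only, and the supporting evidence is limited, so check that unrefed littermates stay low. Consider a cross if induction survives verified deletion.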